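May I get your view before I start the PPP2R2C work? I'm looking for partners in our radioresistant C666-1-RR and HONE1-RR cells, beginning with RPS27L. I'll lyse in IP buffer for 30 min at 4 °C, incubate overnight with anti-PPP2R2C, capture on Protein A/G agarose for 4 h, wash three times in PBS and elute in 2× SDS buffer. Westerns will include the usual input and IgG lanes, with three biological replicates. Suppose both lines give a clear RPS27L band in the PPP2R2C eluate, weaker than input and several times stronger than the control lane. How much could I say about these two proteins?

The main concern is that RPS27L is a small, basic ribosomal protein, a type that readily sticks to beads and antibodies, and PBS washes are mild. For general stickiness to explain the band, however, a matched IgG control would have to recover a similar amount. Several-fold enrichment, reproduced in both lines, argues against that. A band weaker than input is unremarkable, since usually only part of a protein's pool is bound to any one partner.

Antibody chains released by SDS could also imitate a partner, but they run near 25 and 50 kDa, well away from RPS27L at roughly 10 kDa. The heavy chain matters only when confirming recovery of PPP2R2C, which runs near 50 kDa, and a light-chain-specific secondary antibody handles that.

A more realistic limit is that the association could be bridged by other PP2A subunits, RNA or a ribosomal particle, or could form during the overnight incubation. These possibilities affect how the proteins are linked, without undermining their recovery together.

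The result would therefore support the statement that endogenous RPS27L co-immunoprecipitates with PPP2R2C in C666-1-RR and HONE1-RR lysates, consistent with membership of a shared complex. It would not establish direct binding, dephosphorylation of RPS27L or a role in radioresistance. The plan is sound for that first claim. A reciprocal pull-down or PPP2R2C-depleted lysate would strengthen it, RNase treatment would test RNA bridging, and purified proteins would be needed to show direct contact.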